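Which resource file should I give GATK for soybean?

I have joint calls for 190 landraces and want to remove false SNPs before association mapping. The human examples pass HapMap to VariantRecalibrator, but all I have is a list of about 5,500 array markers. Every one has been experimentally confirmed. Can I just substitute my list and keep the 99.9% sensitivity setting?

Clean the list first, because a confirmed SNP can still be badly called in your reads. The model learns from your annotations at those sites, and 99.9% sensitivity forces the cutoff low enough to keep nearly all the bad ones, admitting many likely false SNPs too.

Pull the markers' records from your raw VCF and drop any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use what remains for both training and truth, then recalibrate the raw callset. Leaving the full list as truth would still drag the cutoff down.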